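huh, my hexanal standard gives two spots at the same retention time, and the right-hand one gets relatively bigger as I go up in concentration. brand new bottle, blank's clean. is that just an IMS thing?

Yes, that's normal, and your standard is almost certainly fine. The left spot is the protonated hexanal monomer, and the right is the proton-bound dimer, in which two molecules share one proton. The dimer is bigger, so it drifts more slowly, and it forms more readily as concentration rises. Both form in the detector, after the column, which is why they share a retention time.

It does affect how you calibrate:

1. Give each spot its own window and label both as hexanal, so they aren't counted as two compounds.
2. Run five or six levels spanning your samples. Expect the monomer to level off, or even fall, while the dimer keeps growing.
3. Use the monomer for trace levels and the dimer for higher ones. Summing them can help across a wide range, but you'll usually still need a curved fit. Treat standards and samples the same way.
4. Watch the reactant ion peak. If it nearly disappears as hexanal elutes, you're running out of charge and should dilute.

At high concentrations, the monomer spot may look hollow or split along the retention axis, because the dimer takes over at the peak's centre. The pairing is also handy in real samples, where finding both spots in the right places strengthens the identification.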